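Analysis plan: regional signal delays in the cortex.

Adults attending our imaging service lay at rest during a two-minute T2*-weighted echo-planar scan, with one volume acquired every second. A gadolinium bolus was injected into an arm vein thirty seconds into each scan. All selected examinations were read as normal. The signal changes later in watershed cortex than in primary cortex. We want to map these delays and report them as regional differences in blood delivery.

The delays will be analyzed and interpreted as blood transport in the usual way.

That reading is doubtful for spontaneous BOLD fluctuations, whose cortical lags most likely reflect local hemodynamic response timing. In such data, a synchronous trigger can produce a similar pattern, and network signals retain it after global signal removal. Labs disagree on how widely this holds, so anyone extending this plan to resting BOLD should check it against synchronous stimulation.

Here, the signal change comes from injected gadolinium. The tracer physically travels with the blood, and its passage dominates spontaneous fluctuations. Its timing does not depend on vessels responding to a trigger, so no response timing correction is needed.

1. We will correct motion and slice timing, since acquisition offsets would otherwise appear as delivery delays.
2. We will average the stable pre-bolus volumes to obtain S₀ and calculate ΔR2*(t) = −ln[S(t)/S₀]/TE, where TE is the echo time. This is approximately proportional to tracer concentration.
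3. We will select an arterial reference from early, narrow, unsaturated curves near the middle cerebral artery.
4. We will fit a gamma-variate curve to each voxel's first pass, excluding recirculation, and reject poor fits and voxels dominated by large vessels.
5. We will subtract the arterial onset time from each fitted onset to obtain arrival delay. Time to peak will be reported separately because it also reflects dispersion and passage through the tissue.
6. We will take median delays in predefined primary and watershed regions and test their paired difference across participants, with a confidence interval.
7. We will repeat the calculation with a second arterial reference and inspect the fit uncertainty, since the differences may be shorter than the sampling interval.

A stable difference will be reported as later blood arrival in watershed cortex.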